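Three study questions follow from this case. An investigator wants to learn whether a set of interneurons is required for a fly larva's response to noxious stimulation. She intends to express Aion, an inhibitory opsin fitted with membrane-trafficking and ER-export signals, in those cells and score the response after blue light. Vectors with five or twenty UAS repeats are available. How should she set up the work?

Use 5×UAS, and score the response before giving any blue light.

**1. Why pass over the stronger vector?** At 20×UAS, this opsin impairs larval nociceptive behaviour before it is activated. That finding rests on one assay in a single interneuron pair, A08n.

**2. Does the weaker vector supply enough opsin?** Yes. In those neurons, 5×UAS is sufficient for blue light to inhibit the behaviour.

**3. What should she measure first?** She should record the pre-activation responses of her 5×UAS larvae alongside identically reared larvae missing only the Aion transgene.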